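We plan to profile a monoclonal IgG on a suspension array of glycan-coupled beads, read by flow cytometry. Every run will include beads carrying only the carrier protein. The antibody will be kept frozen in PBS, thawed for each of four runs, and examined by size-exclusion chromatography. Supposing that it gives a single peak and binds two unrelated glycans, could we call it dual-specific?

Binding to the carrier is the obvious objection, and your carrier-only beads cover it.

The weaker link is using size to certify a protein that has been repeatedly stressed. Such proteins can acquire new binding, probably by aggregating or partly unfolding, with little visible change in a chromatogram.

On printed glycan arrays, IgG frozen without stabilizer can give false, apparently selective signals despite a clean trace. For beads that is only a suspicion, but either of your two specificities could have arisen in the freezer, so you couldn't make the claim yet.

Start with a fresh preparation. Keep some unfrozen, put some through several freeze–thaw cycles in PBS, and bring the rest to 0.2 M trehalose or 1% bovine serum albumin before freezing it in single-use aliquots. Run all three, alongside fresh and stressed samples of an antibody against a protein target. Beads that gain signal with stress become your quality indicators in every run. A real second specificity should also appear with the unfrozen antibody.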